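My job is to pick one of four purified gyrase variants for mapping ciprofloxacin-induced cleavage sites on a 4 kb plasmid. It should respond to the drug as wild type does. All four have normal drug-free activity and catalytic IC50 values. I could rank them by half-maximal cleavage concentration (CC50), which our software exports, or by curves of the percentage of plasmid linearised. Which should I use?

The exported number judges every candidate against its own best performance. Whenever a benchmark varies along with the thing being judged, large differences can cancel out.

I'm reminded of a plant hormone sensor whose fluorescence ratio dips at the shoot tip's centre even with its hormone-responsive tag removed. Nobody knows why, but the ratio can't be interpreted until its baseline is mapped.

My unmapped quantity is maximal cleavage. Ranking by CC50 could favour a variant that yields almost no fragments to map. Normal IC50 values don't protect me, since the drug can block catalysis while trapping few complexes. A resistant variant with a collapsed plateau can even have the lowest CC50.

So I'll use the percentage curves, run to saturation with identical enzyme and DNA concentrations. I'll fit each with its own drug-free baseline and divide its net height by wild type's. I'll distrust any midpoint from a nearly flat curve, and choose a variant that preserves both height and potency.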